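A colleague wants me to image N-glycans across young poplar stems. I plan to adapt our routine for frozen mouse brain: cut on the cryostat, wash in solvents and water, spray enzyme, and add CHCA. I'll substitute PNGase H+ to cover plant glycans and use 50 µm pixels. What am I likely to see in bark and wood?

I'm moving a method to a new material and assuming that the target will behave the same way. Yet whether a molecule stays through washing, and remains exposed after drying, depends on what surrounds it. Success in one tissue doesn't promise either in another.

Frozen mammalian tissue can work, but frozen soybean nodules can give no N-glycans, probably through washout or poor access. I can't deduce which poplar will resemble, particularly as other labs have had mixed outcomes. I suspect that I'll see few peaks or none, and I might mistake that for stems having little to find.

Because this is a plant, I'll start from formalin-fixed, paraffin-embedded tissue. Small stem pieces will have 24 hours in 10% formalin before embedding and cutting at 7 µm. I'll dewax, rehydrate and steam them for half an hour in citraconic buffer near pH 3. Then they go directly to the desiccator, as exchanging into water would remove acid that PNGase H+ needs. A frozen piece of the same stem, run alongside, should tell me whether fixation matters in poplar before I process the rest.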